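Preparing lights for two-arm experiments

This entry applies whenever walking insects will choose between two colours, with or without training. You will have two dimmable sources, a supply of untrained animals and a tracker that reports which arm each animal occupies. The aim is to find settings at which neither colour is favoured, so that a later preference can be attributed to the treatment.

1. **Write down the readout and trial length before touching the dimmers.** This matters most, because first entry and time spent can balance at different settings. Ignoring switches, times are equal when pA × dA = pB × dB, with p the fraction entering and d their mean stay. Equalising time therefore tends to dim the light with longer stays until it loses the first choice. With honey bees, expect time-matched UV to draw only about one first entry in three.

2. **Offer each light alone and record what fraction of entrants leave.** Unequal fractions give early warning of a conflict. Do not substitute speed of approach, since a light approached quickly on its own can still lose in a pair.

3. **Offer both lights across a range of ratios.** Fit the fraction entering A first, and the time index (tA − tB)/(tA + tB), against log ratio, where t is time per arm. Use 0.5 on the first curve for an entry experiment, or 0 on the second for a time experiment. A time match applies only to the duration used to obtain it.

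4. **Validate on unused animals.** Require the chosen readout's confidence interval to lie inside a margin set in advance. Also examine first entries and plot each arm's occupancy every second, because totals conceal curves that separate and cross.

5. **Stop adjusting if the criteria conflict.** Removing one bias will probably introduce the other. Choose another pair, such as blue and green for bees, or judge trained animals against measured control entries and time courses.

6. **Expose controls to the full lighting schedule.** A few brief presentations can reduce preference for a colour without any reinforcement.

This guidance rests on confined, dark-adapted bees in one apparatus and may not apply to rewarded, free-flying ones. The mechanism is unproven and entry matching is untested, so always complete step 4.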